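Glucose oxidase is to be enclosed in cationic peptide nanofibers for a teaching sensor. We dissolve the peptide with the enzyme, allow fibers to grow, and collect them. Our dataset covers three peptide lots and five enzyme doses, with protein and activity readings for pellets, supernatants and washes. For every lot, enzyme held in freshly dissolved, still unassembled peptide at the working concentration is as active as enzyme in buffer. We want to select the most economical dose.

We will analyze the existing preparations and keep the one-pot procedure. Growing fibers around an enzyme causes trouble when the free peptide is inhibitory. In that case, results can reflect how far each powder assembled in storage, and the fibers should be formed and cleared of monomer before loading. Here, unassembled peptide from every lot leaves activity intact at the concentration we use, so there is no reason to change the order of addition.

1. We will convert initial rates to total activity units, subtracting peptide-only blanks and correcting for dilution and fraction volume. Only readings within the linear range will count.
2. We will calculate recovery by dividing total activity in the resuspended pellet by that in a free-enzyme control given the same dose, time and temperature.
3. We will calculate active loading as pellet activity divided by the product of free-enzyme specific activity and scaffold mass. This expresses performance as milligrams of fully active enzyme per milligram of fiber.
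4. We will account for the remainder using the supernatants. Active protein in the liquid indicates incomplete capture. If both protein and activity are absent there and recovery is still low, we will consider restricted substrate access or precipitation.
5. We will subtract nothing silently for leakage. Activity released in each wash will be reported separately, and the final comparison will use what the washed fibers retain.
6. We will plot recovery and active loading against dose, showing each lot individually. Repeat readings of one preparation will be averaged, and lots will serve as the independent replicates.

The selected dose will be the lowest that meets the sensor's activity requirement after washing in all three lots. We will confirm it with a new preparation made by the same procedure.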